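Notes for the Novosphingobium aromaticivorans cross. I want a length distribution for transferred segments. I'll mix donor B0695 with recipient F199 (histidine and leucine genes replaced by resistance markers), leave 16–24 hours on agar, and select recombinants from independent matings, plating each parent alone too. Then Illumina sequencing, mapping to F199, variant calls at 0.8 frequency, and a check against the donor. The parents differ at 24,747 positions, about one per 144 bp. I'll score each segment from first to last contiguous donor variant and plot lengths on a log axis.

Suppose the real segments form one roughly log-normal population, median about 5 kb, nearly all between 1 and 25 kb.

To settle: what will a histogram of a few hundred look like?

Scoring from first to last donor variant relies on markers being much closer together than the segments are long, and your cross meets that condition. A 5 kb segment carries about 35 variants, and even a 1 kb segment carries about seven. You lose roughly one spacing at each end, or 290 bp in total, which is about 6% at the median and 30% at 1 kb.

Variants between natural isolates do cluster, so some segments will be trimmed more. To create a second peak, though, much of the chromosome would need variant-free gaps of several kilobases, and nothing here indicates that. Your donor variant map will show any such gaps.

Missed calls could also split segments, but in purified colonies with good coverage, true donor alleles should sit well above 0.8. Break a run only at a confident recipient allele, treating uncalled positions as missing.

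I'd expect one roughly bell-shaped hump on the log axis, centred at about 4.5 to 5 kb, with nearly everything between roughly 0.7 and 25 kb. The left tail will be slightly stretched, perhaps with a few very short stragglers, but the histogram should represent the real distribution well.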